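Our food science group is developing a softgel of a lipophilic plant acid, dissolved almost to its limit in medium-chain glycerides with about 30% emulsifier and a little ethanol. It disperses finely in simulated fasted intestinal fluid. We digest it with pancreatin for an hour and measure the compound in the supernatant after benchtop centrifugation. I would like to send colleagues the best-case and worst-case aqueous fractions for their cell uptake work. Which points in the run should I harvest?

The natural first choice is to call the undigested mixture the worst case and the final digest the best, as though oil held the compound until enzymes released it. That could reverse your labels and miss the minimum too. Fine droplets stay in the supernatant, so their contents already count as aqueous. When digestion begins, the compound can move into dense oil and precipitate before partly returning.

Harvest the high fraction just before adding pancreatin and the low fraction about 5 minutes afterwards. Inhibit lipase immediately, and give your colleagues an inhibitor-matched blank. Spin both samples identically, avoiding the oil just above the pellet. Assay uncentrifuged material as well, and calculate 100 × aqueous concentration / total concentration, allowing for added enzyme and titrant. Expect the first fraction near the total and the second well below it.

This timing comes from one acidic drug and its salts, so check your compound during dispersion and at 5, 10, 15, 30 and 60 minutes. A higher aqueous value also need not mean greater uptake, since it includes material in droplets and micelles.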